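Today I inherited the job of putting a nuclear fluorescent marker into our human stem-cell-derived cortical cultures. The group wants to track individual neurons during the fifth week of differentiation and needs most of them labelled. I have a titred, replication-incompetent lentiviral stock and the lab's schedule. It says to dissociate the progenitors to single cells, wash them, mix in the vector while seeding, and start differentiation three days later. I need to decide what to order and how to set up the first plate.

My first question is what will surround these cells when the vector arrives. Neurons that have matured in place accumulate a hyaluronan-rich mesh, which seems to keep some lentiviral particles from reaching them. For an established neuronal culture, I would consider adding hyaluronidase with the vector.

Here, though, the vector meets washed, single progenitors at seeding. There is no established neuronal matrix in the way, and whatever forms by week five cannot block a vector that has already integrated. An enzyme would add a variable for no expected benefit, so I have nothing extra to order and will follow the schedule.

I'll count the suspension, seed equal numbers across a short series of vector doses, and keep one well without vector to set background fluorescence. Feeding stays as usual. Before starting differentiation, I'll check cell health and the share of fluorescent nuclei, then choose the smallest dose that labels most cells. Expression can fade during differentiation, so I'll also score the marker among NeuN-positive cells in a spare well before tracking begins.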